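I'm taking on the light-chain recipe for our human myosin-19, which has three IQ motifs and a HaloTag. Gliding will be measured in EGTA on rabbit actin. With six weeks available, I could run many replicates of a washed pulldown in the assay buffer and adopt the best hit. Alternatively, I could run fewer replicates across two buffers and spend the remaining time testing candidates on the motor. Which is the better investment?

Matching the assay buffer is appealing, but the first route rests entirely on what remains after handling. If handling removes some components more readily than others, replication just makes me surer of a false absence. Cleared rice leaves come to mind: one fluorescent protein survives preparation while another fades, possibly from inadequate fixation, and it takes a live leaf to show what is missing.

My durable reporter would be the regulatory light chain. Calmodulin would be the faded one, probably because it dissociates during washing with no free pool to replace it. I'd assign three sites to one chain and end up underestimating speed.

I'll take the second route. An EGTA pulldown picks out the tightest binder and can miss calmodulin altogether, though calmodulin seems to hold two of myosin-19's sites when it works in EGTA. My buffers will contain 1 mM EGTA or 1 mM calcium, since calcium improves its recovery. Then I'll titrate calmodulin over 0–10 µM in EGTA gliding assays, and regulatory chain both with and without it. That combination matters, because extra regulatory chain helps slightly by itself but slows a motor supplied with calmodulin.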